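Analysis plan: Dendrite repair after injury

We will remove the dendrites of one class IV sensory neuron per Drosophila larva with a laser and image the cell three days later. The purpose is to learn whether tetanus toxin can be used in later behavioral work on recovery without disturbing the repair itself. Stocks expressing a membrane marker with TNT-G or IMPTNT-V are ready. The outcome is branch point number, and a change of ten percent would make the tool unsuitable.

A quick finding of no difference between these stocks could approve a tool that disturbs repair. IMPTNT-V can itself alter branching a little and may not be completely inactive. If both constructs push regrowth the same way, subtracting one from the other erases the shared change.

**Groups.** We will add larvae expressing only the marker, with the same driver, background and injury. All three groups will be processed together. Any savings in microscope time will come from imaging fewer regions.

**Measurements.** Regrown dendrites and central axon terminals will be scored separately, since gains in one could offset losses in the other. Where arbors overlap, we will label single cells.

**Estimates.** For each region, R, I and T will denote the marker-only, IMPTNT-V and TNT-G means. We will report three differences with 95% confidence intervals:

- T − R estimates the total disturbance.
- I − R estimates the disturbance from the control construct.
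- T − I estimates the extra contribution of active toxin.

Because T − I = (T − R) − (I − R), any shift of the control toward the toxin is lost from the two-stock comparison.

**Decisions.** We will examine I − R first and regard the control as neutral only if its interval excludes shifts that could change our decision. An intermediate I will warn that T − I may be too small. Equal shifts in I and T will leave both residual activity and nonspecific effects open. The tool will pass only if the T − R interval lies within ten percent of R on either side of zero. We will check that marker brightness does not account for differences.

**Limits.** Evidence for a control effect is confined to small samples of one interneuron, so we will borrow no correction factor. We will attribute altered repair to lost activity only after testing Kir2.1, because the toxin could hinder growth directly through vesicle trafficking.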